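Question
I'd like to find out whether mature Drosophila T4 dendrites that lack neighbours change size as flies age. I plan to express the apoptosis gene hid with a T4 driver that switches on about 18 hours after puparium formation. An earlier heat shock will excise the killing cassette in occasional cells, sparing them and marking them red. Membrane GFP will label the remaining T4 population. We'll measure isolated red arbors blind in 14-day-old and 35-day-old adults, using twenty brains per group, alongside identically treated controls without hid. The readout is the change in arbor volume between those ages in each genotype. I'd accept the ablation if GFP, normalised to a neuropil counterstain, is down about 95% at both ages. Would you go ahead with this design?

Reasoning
The comparison requires that neighbours are already gone at the first age and that red arbors are sampled comparably at the second. Slow killing is the first possible problem. Expression of hid from 18 hours after puparium formation does not guarantee prompt death, and neighbours could persist while dendrites grow. That would undermine a claim about development in isolation. The question here concerns mature arbors, however, and the first measurement comes more than two weeks after onset. A matching GFP reduction at both ages would also argue against substantial neighbour loss during the interval.

The GFP criterion could mislead if the driver simply faded with age, but age-matched controls without hid would reveal that. Shrinkage of the depleted neuropil should tend to concentrate the remaining signal, making the threshold conservative. T4 dendrites are known to overlap extensively, so a 5% remnant could still touch some red arbors. Even so, it represents a roughly twentyfold depletion, and the membrane label makes local survivors visible when isolated arbors are selected.

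Excision in a dividing precursor could spare several adjacent cells. Those siblings would all be red, so the restriction to isolated red arbors already deals with them. Lingering toxicity in the measured cells is also unlikely, since they lose the killing cassette before the driver starts.

Ordinary ageing, heat shock effects and accumulation of the red marker could each alter apparent volume. All are shared with the controls and are addressed by comparing the age-related change between genotypes. Any size difference established during development is absorbed into the 14-day baseline. Selective death of spared cells remains conceivable, as in any comparison of separate age groups, but nothing stated points towards it. Twenty brains per group, measured blind, is a reasonable sample for a moderate effect.

None of these objections justifies another experiment or a changed schedule. With fairly high confidence, the design can show whether mature arbors deprived of their neighbours change size differently from controls between days 14 and 35. It should go ahead as written, with the proposed ablation criterion.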